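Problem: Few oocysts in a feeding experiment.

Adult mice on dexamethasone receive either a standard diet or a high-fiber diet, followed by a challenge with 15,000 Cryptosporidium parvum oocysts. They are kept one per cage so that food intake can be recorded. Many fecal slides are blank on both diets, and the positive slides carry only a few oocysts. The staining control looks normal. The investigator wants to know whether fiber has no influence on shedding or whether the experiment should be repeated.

Likely cause: Solitary housing may have weakened the infection. Expect only a little over half of isolated mice to shed, compared with nine in ten or more in groups of four, and expect output to be several to dozens of times lower. With so little shedding on the standard diet, a benefit of fiber could easily go unseen.

Remedy: Repeat the experiment with grouped animals.

1. Keep four mice in every cage from start to finish, and record food intake by cage. Pairs cannot be assumed to work equally well.

2. Assign diets to whole cages at random. Use one shipment or block by shipment, because gut microbiota vary between deliveries.

3. Pilot the standard diet in this housing to estimate shedding and variance. Until then, plan on 90–95% of mice shedding.

4. Calculate the sample size for independent mice and multiply by 1 + (m − 1)ρ, where m is mice per cage and ρ is the correlation between cagemates. Try several values of ρ, and add cages if power falls short.

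5. Mark all mice and sample each repeatedly, either directly or in a clean beaker for about ten minutes. Cagemates can differ enormously in infection, and their microbiota may stay different too.

6. Average each animal's counts over time, including animals that never shed. Analyze log(mean + 1) through cage means or a random cage effect.

7. Before judging the diet, confirm that controls shed as often and as heavily as planned. Recheck some samples, including blanks, by quantitative PCR or flow cytometry. Report housing, deaths and separations.

If individual intake is essential: Plan on 55–60% shedding, and check power at 40% and with far lower counts.

Limits: The mechanism is unknown, and the evidence is narrow and does not cover diet responses. A pilot with both housing arrangements will help show whether this explains your blank slides.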